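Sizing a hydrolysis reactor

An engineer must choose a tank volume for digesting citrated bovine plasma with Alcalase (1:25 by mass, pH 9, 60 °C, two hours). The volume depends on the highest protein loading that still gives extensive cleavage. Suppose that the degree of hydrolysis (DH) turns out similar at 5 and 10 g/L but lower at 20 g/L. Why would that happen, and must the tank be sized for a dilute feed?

Untreated plasma underperforms at all these loadings, giving roughly a third less DH than dialysed plasma at 5 g/L and half as much at 20 g/L. The plateau is therefore a false ceiling. Small solutes may hinder cleavage, or dialysis may disable plasma's protease inhibitors; neither explanation is proven.

Dialyse against distilled water (14 kDa membrane) to below 1 µS/cm, remeasure protein, and recalculate dilutions and doses. DH then approaches 20% at every loading. Unless the plant must take untreated plasma, include dialysis and size for 20 g/L, a quarter of the volume needed at 5 g/L.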